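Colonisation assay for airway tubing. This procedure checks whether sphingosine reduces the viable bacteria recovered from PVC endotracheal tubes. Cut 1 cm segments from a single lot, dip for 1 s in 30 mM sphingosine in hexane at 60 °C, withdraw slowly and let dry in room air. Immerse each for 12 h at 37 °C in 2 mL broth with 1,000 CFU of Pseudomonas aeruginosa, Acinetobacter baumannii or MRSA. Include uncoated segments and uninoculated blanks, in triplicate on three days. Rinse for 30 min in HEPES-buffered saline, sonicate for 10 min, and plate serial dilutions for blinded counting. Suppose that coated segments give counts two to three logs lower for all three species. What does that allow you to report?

Let's follow a segment through, starting with the hot hexane, which our uncoated controls never meet. It could leave a residue or extract plasticiser and change the surface. But hexane is very volatile, it swells PVC poorly, and contact lasts about a second. Any trace left after drying then meets 2 mL of broth. To explain our result, it would have to remove 99% or more of three quite different organisms, including solvent-tolerant Pseudomonas. A small change in attachment is conceivable, but two to three logs is implausible, whereas sphingosine is an established antibacterial. A hexane-only dip would be a tidy addition, and we'd expect it to resemble uncoated tubing.

Next comes the broth. Some sphingosine may dissolve and kill the small inoculum before it attaches. That would still be an effect of the coating, though it means we can't distinguish contact killing, killing nearby and reduced adhesion.

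Then we rinse and sonicate, which could release sphingosine and kill cells during recovery. Here, though, the segment has already spent 12 hours immersed in broth and 30 minutes in buffer, which should remove much of the readily released material. We don't know the remaining load or the sonication volume, so we can't exclude a contribution. Spiking bacteria into the sonication fluid of a processed coated blank would measure it. That matters if we want to claim an exact number alive on the surface, but our stated endpoint is bacteria recovered.

So we can report that sphingosine-coated PVC yielded 100- to 1,000-fold fewer viable bacteria than uncoated PVC for all three organisms after 12 hours under these conditions, with sphingosine much the likeliest cause. We should describe this as reduced recovery in vitro, leaving the mechanism, durability and protection of patients as separate questions.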